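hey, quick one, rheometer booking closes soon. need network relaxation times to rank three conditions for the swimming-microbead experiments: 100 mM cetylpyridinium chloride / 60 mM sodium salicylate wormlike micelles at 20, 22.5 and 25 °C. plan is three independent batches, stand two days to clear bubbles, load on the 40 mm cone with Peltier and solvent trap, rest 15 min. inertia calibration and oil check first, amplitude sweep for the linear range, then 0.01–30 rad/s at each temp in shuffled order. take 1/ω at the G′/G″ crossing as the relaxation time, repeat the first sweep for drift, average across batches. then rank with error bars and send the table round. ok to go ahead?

The first thing we need is a crossing that falls inside the window and means what we think. This composition forms entangled worms that break and recombine quickly, giving nearly single-mode Maxwell behaviour, so the inverse crossing frequency is a good measure of the terminal relaxation time. As a rough estimate, we expect one to ten seconds, putting the crossing around 0.1 to 1 rad/s, comfortably within the sweep. Since frequency is in rad/s, no factor of 2π is needed.

Could the oil check pass while the micellar measurement misleads us? Inertia and faster micellar modes matter mainly at high frequency, well above this crossing, and moduli of roughly tens of pascals should give ample torque on a 40 mm cone. Loading can align the worms, but 15 minutes allows many relaxation times for recovery, and the amplitude sweep keeps us clear of shear banding.

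Evaporation deserves a thought because one cycle at 0.01 rad/s takes about ten minutes, making the session long. However, the trap limits it, the repeated sweep would reveal it, and shuffling keeps it from consistently imitating a temperature effect. The thin sample should follow the Peltier quickly at temperatures so near ambient. Surfactant crystallisation would be more worrying with colder storage or measurement, and would probably show as cloudiness or irreproducible sweeps.

Finally, the temperature steps are small, but warming both shortens the worms and speeds their breaking. We can roughly expect changes of tens of percent or more per step, which should be resolvable. A swimming bead may drive the fluid beyond its linear range, but the linear relaxation time is still the appropriate reference for ranking these conditions.

Yes, go ahead as planned and send the table round. I am fairly confident that the risk of a misleading ranking is low, and would expect the longest time at 20 °C and the shortest at 25 °C.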